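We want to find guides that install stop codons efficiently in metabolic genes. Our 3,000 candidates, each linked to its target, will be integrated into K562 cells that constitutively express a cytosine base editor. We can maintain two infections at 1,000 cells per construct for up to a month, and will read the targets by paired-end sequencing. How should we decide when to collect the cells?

Most people would worry about bottlenecks, but your coverage is ample to limit random loss. I would look instead at how long the cells compete while running machinery that may slow them. Under those conditions, lineages that shed the expense gain ground at every division.

Microbiologists meet this when they undo a mutation to see whether bacteria need it to use a nutrient. If the starter culture contains that nutrient, new mutants probably spread before the test begins, and the bacteria seem to manage without the original mutation.

Your month of passage could act as that starter culture, favouring cells whose editor does little. We don't know that toxicity is responsible, but from about three weeks K562 screens can show less editing and poorer replicate agreement, even though each edit is permanent. Waiting could make you reject useful guides.

Schedule your main collections for days 10, 14 and 17, with further samples on days 3, 6, 21 and 27 to locate the rise and any fall. Follow average C-to-T conversion at protospacer positions 4–8, and choose consecutive days near the peak on which replicates and adjacent harvests agree. Pool those reads within each infection, check that the infections still agree, and then merge them to rank your guides.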